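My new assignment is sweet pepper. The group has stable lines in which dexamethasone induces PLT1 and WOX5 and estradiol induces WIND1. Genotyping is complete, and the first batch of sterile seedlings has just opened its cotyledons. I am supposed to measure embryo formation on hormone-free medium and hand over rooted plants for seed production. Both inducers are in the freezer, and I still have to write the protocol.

Most people would stir the inducers into the agar and count whatever grows. I am wary of that because, in PLT1/WOX5 tomato, 10 µM dexamethasone throughout the medium produces a carpet of globular structures that develop no further. Applying it from a bead gives fewer embryos, but ones capable of making plants. I cannot assume pepper stalls in the same way, but beads do work in stable pepper lines with WIND1 co-induced, so I will begin there.

1. I will form beads by letting 10 µl drops of sterile 1.6% alginate fall into excess 1% calcium chloride.
2. I will leave them for over an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES, adjusted to pH 5.8.
3. I will move them into a generous volume of that medium with 10 µM dexamethasone, adding 1 µM estradiol for WIND1. Although WIND1 matters little in tomato, I have no grounds to omit it in pepper.
4. I will arrange young cotyledons on agar free of hormones and inducers, with a bead on each upper surface. Keeping the inducers out of the plate is the main decision.
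5. I will watch for embryos between weeks two and four, detach them once they have cotyledons, and grow them uninduced. Rooted plants should be possible within about eleven weeks.

Loading time, bead number and exposure have not been worked out. My first attempt will use a two-hour soak and a single bead that stays until embryos show. If the tissue does nothing, I will try fresh beads. If globules crowd together and stop, I will remove the beads sooner or load less dexamethasone.

I cannot promise a yield, since the evidence is qualitative. Some explants will get solvent-only beads and a few will get inducer in the agar. My measurements will be cotyledonary embryos and rooted plants per explant, because a globule count could reward a dead end.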